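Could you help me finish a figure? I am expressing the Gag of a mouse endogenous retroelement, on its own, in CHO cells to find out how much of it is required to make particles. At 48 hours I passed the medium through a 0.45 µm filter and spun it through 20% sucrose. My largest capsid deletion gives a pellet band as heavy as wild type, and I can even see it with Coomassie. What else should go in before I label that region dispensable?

Add electron micrographs, because you have yet to show that particles exist. Gag that fails to assemble can still give a Coomassie-visible pellet band, probably by leaving on membrane fragments. Repeat independent transfections with the deletion, wild type and empty vector, fix at 48 hours, and examine thin sections. Round buds and free shells would justify your label. If the mutant shows only broad, dense membrane patches, image its pellet for particles the sections missed. If only wild type yields shells, the region is needed for recognizable particles under your conditions.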